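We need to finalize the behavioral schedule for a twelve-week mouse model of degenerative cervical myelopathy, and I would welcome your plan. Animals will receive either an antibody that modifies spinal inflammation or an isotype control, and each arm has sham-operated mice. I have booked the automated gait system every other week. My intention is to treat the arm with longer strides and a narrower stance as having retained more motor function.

Make endpoint swimming and rotarod your motor outcomes, and add pain testing to every gait booking. An antibody that changes inflammation may spare motor pathways yet leave mice hypersensitive. Their cautious walking would then lead you to pick the wrong arm.

Before surgery and every other week afterward, let all mice, including shams, settle for one hour. Count withdrawals to ten touches of a 0.4 g von Frey filament on each paw. More than two withdrawals at baseline excludes a mouse from the pain analysis. Take the mean of three tail flick latencies as well, because thermal changes can lead mechanical ones by weeks. Be suspicious of gait changes that appear before weakness is expected.

At week twelve, record each mouse swimming in 25–30°C water, which takes the weight off its paws. Speed is distance divided by time, counting only unbroken stretches clear of the walls.

Keep the animals off the rotarod until this final stage, as a precaution against exercise altering the disease. Give five daily 30-minute sessions at low speed, then average three runs ramping from 3.5 to 35 rpm and ending by 500 seconds. Should all shams last that long, compare the sham arms by swim speed.

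Before collecting tissue, if feasible, record lumbar dorsal horn field potentials under anesthesia while raising the current applied to the sural nerve. This checks that withdrawal differences are sensory, since feeble limbs may respond less. Compare amplitudes even when thresholds match.

Finally, express both motor scores relative to matched shams, and present pain and gait as separate outcomes. An arm that walks badly, performs better and is more sensitive is probably guarding. An arm that does badly on all three movement tests probably has a real deficit. Support for the guarding explanation is still narrow, so include an extra gait session under a non-sedating analgesic.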